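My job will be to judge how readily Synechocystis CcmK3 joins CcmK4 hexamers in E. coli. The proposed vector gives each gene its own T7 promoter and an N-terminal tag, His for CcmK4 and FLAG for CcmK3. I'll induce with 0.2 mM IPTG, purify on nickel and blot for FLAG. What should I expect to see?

I would be reading the amount recovered as a property of the proteins, when I have only ever planned to recover one decorated form of them. Decorations bring bulk and charge, and can change binding without making a preparation look bad. Phosphopeptides carrying mass tags can escape from enrichment tips, for uncertain reasons, while the material retained still looks very pure.

My equivalent would be a clean CcmK4 eluate with little FLAG in it. For this pair, putting both tags at the same end can turn a strong partner band into a weak one. Nobody has established why, or by what factor, so I couldn't correct for it. I might conclude that the proteins hardly mix.

I need to change where the tags sit. Moving both to the C-termini won't do, since they would still share an end and CcmK4 tagged there appears to be proteolysed. I'll keep N-terminal His on CcmK4 and move FLAG to CcmK3's C-terminus. Alongside, I'll co-express His-tagged and FLAG-tagged CcmK4 to show efficient mixing. Then I expect mostly CcmK4 on the stained gel, and a distinct CcmK3 FLAG band that is weaker than the control's.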